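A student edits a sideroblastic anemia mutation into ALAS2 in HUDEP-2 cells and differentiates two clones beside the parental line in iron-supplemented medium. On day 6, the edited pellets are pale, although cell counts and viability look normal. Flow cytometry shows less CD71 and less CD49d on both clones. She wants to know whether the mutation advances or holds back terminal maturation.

The pale pellets matter, because they suggest heme deficiency in cells supplied with ample iron. In such cells, CD71 and CD49d can both be low even when maturation lags. One disturbance may shift both markers, so CD49d does not independently confirm CD71.

Let morphology set the direction. Stain coded cytospins with May-Grünwald-Giemsa and count proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts. Judge mainly by nuclear condensation and cell size, since heme deficiency changes cytoplasmic color. Assess iron loading with Prussian blue and a labile iron probe.

Morphology is also imperfect, so repeat the differentiation with 1 mM 5-aminolevulinic acid, which bypasses ALAS2, and restage. If untreated clones have fewer late forms, and treatment raises heme and late forms while reducing ring sideroblasts, the results support impaired maturation caused by heme deficiency. Report any disagreement with flow cytometry.

For later assays, control for stage by harvesting parental cells earlier, when they look no more mature than the clones. Evidence for this marker reversal is narrow, so the student's own slides must decide her case.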